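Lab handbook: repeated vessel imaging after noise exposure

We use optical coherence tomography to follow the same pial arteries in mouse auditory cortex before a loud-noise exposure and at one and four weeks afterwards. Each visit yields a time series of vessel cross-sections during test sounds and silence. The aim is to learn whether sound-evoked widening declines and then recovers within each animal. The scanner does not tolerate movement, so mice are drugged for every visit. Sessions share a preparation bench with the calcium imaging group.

1. Do not borrow the calcium group's chlorprothixene, even as a premedication. It can almost erase evoked dilation, whichever instrument measures it, and may still do so alongside isoflurane. Good wide-field calcium signals offer no assurance, because they can remain nearly normal. A flat first visit leaves no decline to detect.

2. After a short induction, maintain about 1% isoflurane at every visit. At this dose, resting vessels barely widen and the response comes later but is as large or larger. Above about 1.5%, it reportedly weakens, so a drifting dose could mimic injury.

3. Start scanning only when resting diameter is steady, since lingering effects of induction distort the baseline.

4. Map the responsive area and identify arteries with dual-wavelength intrinsic imaging. Return to the same segments each time, because size and depth influence timing.

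5. Begin with 2 seconds of 80 dB white noise, interleaved with silent trials. Very brief sounds tend to give smaller responses, although lengthening them will not overcome chlorprothixene.

6. Choose the peak window and the gap between trials from anaesthetised pilot scans. Settings taken from awake mice can miss the late peak, especially in arteries wider than 50 µm.

7. Compute 100 × (peak diameter − baseline diameter) / baseline diameter from each visit's trial average. Log baseline diameter, onset time and peak time, so that shifts in resting tone or timing are visible.

8. Before exposing any mouse, confirm that its dilation stands well above silent-trial fluctuations. This advice rests on little evidence and other labs' results are mixed, so it needs checking on our scanner. With periodic sounds, also look for a spectral peak at the repetition frequency. If responses are weak and resting vessels are wide, check the vaporiser.

9. Report the findings as responses under anaesthesia. Isoflurane alters neurovascular coupling even at 1%, so questions about normal coupling belong on an awake rig.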